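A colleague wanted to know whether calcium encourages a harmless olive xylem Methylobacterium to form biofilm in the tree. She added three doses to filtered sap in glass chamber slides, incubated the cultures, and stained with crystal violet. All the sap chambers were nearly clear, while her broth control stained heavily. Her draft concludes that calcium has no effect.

Reporting no effect could mistake an unsuitable surface for an inactive supplement. With no cellulose-rich wall to grip, cells in sap may wash away at every dose. She should first coat slides overnight at 37°C with carboxymethyl cellulose–dopamine (20 mg/mL, plus 20 µL of 1 M NaOH per mL) and rinse three times. Because the benefit is unproven for her organism, she should compare stained coverage on coated and bare glass, checking growth and matched cell-free blanks. Once coverage in sap clearly exceeds background, she can repeat the calcium series.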